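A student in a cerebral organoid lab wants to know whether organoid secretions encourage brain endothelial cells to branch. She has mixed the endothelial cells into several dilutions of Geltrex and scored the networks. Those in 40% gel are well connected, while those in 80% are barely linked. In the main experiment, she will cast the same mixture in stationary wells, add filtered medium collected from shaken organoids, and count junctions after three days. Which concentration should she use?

**1. When would her pilot mislead her?**
It would mislead if the gel surrounded an organoid in shaken culture. Such droplets are temporary carriers that deliver cells to the tissue as they degrade. One then starts at 80%, because networks still form on the organoid and even 60% droplets break easily.

**2. Does that apply here?**
It does not. Her stationary wells receive only filtered medium, so networks must form within the gel, just as in her pilot.

**3. What should she choose?**
She should use 40% for both treated and control wells.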